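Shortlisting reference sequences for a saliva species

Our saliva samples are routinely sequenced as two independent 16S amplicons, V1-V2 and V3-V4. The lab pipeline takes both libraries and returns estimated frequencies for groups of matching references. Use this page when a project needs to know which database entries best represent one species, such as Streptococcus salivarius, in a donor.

1. Fit the community jointly and from each amplicon alone, with matching settings. Because the pipeline fits counts, PCR bias and read errors can make the joint list longer.
2. Collect all the species' groups in each run, because one organism can span several.
3. Split group frequencies evenly among members, which are indistinguishable, and normalize within the species to get p.
4. Report exp(−Σ p ln p) for every run, because this measures the effective number of candidates.
5. Provisionally keep the lowest-scoring list, checking it against both libraries, since narrower does not guarantee correct.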